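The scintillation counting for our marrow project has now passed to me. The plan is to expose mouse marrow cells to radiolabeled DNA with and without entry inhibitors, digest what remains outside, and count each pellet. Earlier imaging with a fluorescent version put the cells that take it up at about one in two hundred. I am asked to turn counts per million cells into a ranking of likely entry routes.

The counter pools every cell, so I cannot distinguish endocytosed DNA from DNA that crossed a drug-damaged membrane. Digestion may leave both behind.

I expect treated/control ≈ r + kd/f, with r the genuine uptake left, f the competent share, d the newly leaky share and k their relative load. At f = 0.005 and equal loads, 5% leakage adds ten times my control signal. Limiting leakage must therefore come before any ranking.

In parallel fluorescent samples, I will verify f by protease stripping and confocal imaging, then titrate several inhibitors per route on marrow itself. Impermeant dye during exposure will estimate d, and probe intensity will estimate k. Extra labeled cells or glow in unrelated channels will warn me of damage. I need kd/f well under the anticipated decrease, or else another drug or sorted intact cells.

Only then will I count pellets, after DNase followed by proteinase K, and compare them with the imaging. A route needs reproducible reductions from independent drugs. This approach is untested, so I will check whether high counts track dye entry.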